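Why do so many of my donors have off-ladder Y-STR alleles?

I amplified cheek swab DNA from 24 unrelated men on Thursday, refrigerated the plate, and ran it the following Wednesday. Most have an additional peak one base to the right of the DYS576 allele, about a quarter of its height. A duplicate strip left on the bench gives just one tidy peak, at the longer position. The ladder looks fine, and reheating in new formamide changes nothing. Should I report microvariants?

Traces like these arise when leftover Taq keeps working on finished PCR product. The normal allele, N, already carries one untemplated A, but the enzyme can attach another base to make N+1. Refrigeration only slows this. A few days of warmth can convert essentially everything, so your tidy bench peaks are probably the most misleading ones. Reheating cannot remove a covalently attached nucleotide.

Hold the microvariant calls and reamplify. Inject some product at once and take your genotypes from that run. Immediately put the rest at −20°C, or mix in three volumes of formamide or EDTA to about 3 mM.

To confirm the cause, leave one portion untreated for six days in the fridge and run it beside a protected portion. Calculate H(N+1)/[H(N) + H(N+1)] from the heights. Your refrigerated plate is at about 20%. This fraction should climb only without protection, whereas a real microvariant is there from the start.

Don't add enzyme or lengthen the final extension, since both favor N+1. Susceptibility depends on primers and master mix, so another kit may behave differently.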